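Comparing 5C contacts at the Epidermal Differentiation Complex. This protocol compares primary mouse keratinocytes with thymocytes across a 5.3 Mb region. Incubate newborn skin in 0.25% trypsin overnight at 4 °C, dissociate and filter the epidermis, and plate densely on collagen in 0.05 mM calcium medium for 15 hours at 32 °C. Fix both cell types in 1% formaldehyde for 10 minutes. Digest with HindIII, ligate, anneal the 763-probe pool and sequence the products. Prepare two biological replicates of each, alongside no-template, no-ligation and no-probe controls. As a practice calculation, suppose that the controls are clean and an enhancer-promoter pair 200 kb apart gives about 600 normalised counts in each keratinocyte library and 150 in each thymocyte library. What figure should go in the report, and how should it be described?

I'll follow a keratinocyte through this. It spends the night cold, with transcription nearly stopped, while trypsin loosens its attachments. During dissociation and filtering it is rounded and stressed, and a long suspension would push it towards differentiation. Once plated, though, a basal cell grips collagen within minutes to hours, spreads and resumes transcription, while most differentiated cells fail to attach. Fifteen hours should let the acute stress largely subside, and 0.05 mM calcium holds it in a basal-like state. Formaldehyde then captures its chromatin within minutes. It remains a keratinocyte, with its lineage-specific folding very likely intact, although it is not a granular-layer cell fully expressing the late differentiation genes. That limits the description without undermining the comparison.

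The thymocyte has a different journey. Released from the thymus, it would drift towards apoptosis if left warm for hours, but with ordinary prompt fixation it should be intact. Losing three-quarters of the signal this way would require extensive damage, and normalisation would absorb much of any general loss.

I also wonder whether detection could favour one cell type. The same probes, HindIII fragments and 200 kb separation apply to both, so probe efficiency cancels in the ratio. Digestion or overall compaction could differ, but a fourfold distortion after normalisation is unlikely. Comparing other pairs at similar separations would show whether this is a focal loop or part of a broader domain change.

I'd report 600/150 as an approximately fourfold higher normalised 5C contact frequency, a log2 ratio of 2, for this enhancer-promoter pair in briefly cultured, basal-like primary keratinocytes than in thymocytes. I'd add that it appeared in both biological replicates with clean controls. It is a relative, population-averaged measure of proximity, so it doesn't give the fraction of cells in contact or prove that the enhancer drives the gene.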